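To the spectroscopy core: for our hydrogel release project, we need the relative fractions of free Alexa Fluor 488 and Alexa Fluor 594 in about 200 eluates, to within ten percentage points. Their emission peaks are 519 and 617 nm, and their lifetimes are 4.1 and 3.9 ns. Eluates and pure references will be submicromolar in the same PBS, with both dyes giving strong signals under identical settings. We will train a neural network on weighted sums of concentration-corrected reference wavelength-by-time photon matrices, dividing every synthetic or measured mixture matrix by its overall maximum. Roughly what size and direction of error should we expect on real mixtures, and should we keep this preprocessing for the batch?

The instrument records photon counts by wavelength and arrival time, whereas the target is a concentration ratio. For independent dyes, each mixture matrix is the sum of two reference matrices weighted by concentration. Correcting the references for concentration preserves the differences in absorption, quantum yield and detector response, so the training weights represent molar amounts even if one dye is much brighter.

Dividing by the overall maximum multiplies every element by the same factor. Total intensity is lost, but the ratio of the two contributions survives. The maximum may move from the green peak to the red peak as composition changes, yet each fraction still gives a distinct pattern, and synthetic and measured mixtures undergo the same transformation. Bias would arise if each reference were scaled to its own maximum before summing, but that is not the stated procedure.

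The lifetimes differ by only 0.2 ns and contribute little discrimination. This costs almost nothing, because the emission peaks are 98 nm apart and the modest spectral overlap is already contained in the references. Shot noise in the brightest bin perturbs the common scale slightly, but strong signals keep that effect small and it leaves the band ratio intact.

Additivity could fail through energy transfer or reabsorption. Free dyes at submicromolar concentration are typically over a hundred nanometers apart, far beyond transfer distances, and their absorbance is too low for appreciable inner filtering. Matching PBS and acquisition settings removes the obvious reasons for brightness or spectral shape to differ between references and eluates. Any unequal retention in the hydrogel changes the true eluate composition, which is the quantity being measured.

Keep the preprocessing and run the batch as planned. Expect errors of a few percentage points, probably about one to three, with no systematic direction caused by the normalization. The exact size is an estimate, but confidence in meeting the ten-point tolerance is high.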